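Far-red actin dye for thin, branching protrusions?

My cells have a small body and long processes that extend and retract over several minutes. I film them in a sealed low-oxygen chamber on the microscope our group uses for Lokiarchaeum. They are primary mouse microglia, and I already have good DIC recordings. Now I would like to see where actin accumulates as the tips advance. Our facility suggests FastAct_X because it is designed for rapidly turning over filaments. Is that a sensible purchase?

Yes, go with the facility's suggestion. Choosing a dye by its advertised strengths goes wrong when the target is the divergent actin of an Asgard archaeon. In living Lokiarchaeum, FastAct_X gives very little signal, and people need the original FastAct to see protrusions. Your cells come from a mouse, so they contain the kind of actin these products were developed for. A similar shape and a shared microscope give you no reason to adopt the archaeal ranking.

Follow the supplier's mammalian protocol for concentration and incubation, and keep the microglia at 37 °C in their usual imaging medium. Try a short dilution series and keep the lowest dose that shows the advancing tips clearly. Use gentle illumination, with frames close enough together to follow individual extensions.

As with any live actin label, include a vehicle-only well at the same oxygen level, and compare shape and movement by DIC. If they agree, go ahead and plot tip fluorescence against tip position over time.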